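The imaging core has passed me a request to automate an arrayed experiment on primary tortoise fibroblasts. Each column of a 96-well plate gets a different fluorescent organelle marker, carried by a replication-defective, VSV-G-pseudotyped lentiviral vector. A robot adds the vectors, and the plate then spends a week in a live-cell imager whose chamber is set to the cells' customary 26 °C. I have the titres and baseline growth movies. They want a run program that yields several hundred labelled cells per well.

One chamber setting is doing two jobs here. It keeps the cells comfortable, but it also governs delivery by a mammalian vector. Lentiviral vectors are retroviral too, so I expect a week at a constant 26 °C to leave the wells sparsely labelled.

My program needs two phases, both at biosafety level 2. The robot will dispense vector with 4–8 µg/mL polybrene at roughly 40% confluence, and the chamber will hold 37 °C with humidified 5% CO₂ for sixteen hours. A medium exchange follows, and the chamber drops to 26 °C for the remainder. I will count on days three and seven.

Lentiviral delivery can work with overnight warming, but its advantage over cooler infection is not established, and I do not know these cells' heat tolerance. I will therefore begin with replicate EGFP wells on three plates, at 26, 30 and 37 °C, fixing batch, dose and duration. Each plate gets vector-free wells with and without polybrene. If the movies show warmed cells failing to divide again, I will shorten the warm phase or use 30 °C.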